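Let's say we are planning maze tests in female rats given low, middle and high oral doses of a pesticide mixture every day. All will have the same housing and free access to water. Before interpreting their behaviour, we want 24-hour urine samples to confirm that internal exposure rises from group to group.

A hurried table of nanograms excreted could understate that gradient for some analytes. In rats like these, multiplying by volume reportedly worsens the dose fit for parent compounds and some metabolites, and it buys most polar metabolites very little.

So plot volume by dose, and show both measures if it shifts. Otherwise, centre log concentration and log volume within groups and regress the first on the second. Only a slope clearly below −0.5 makes amount our first choice to try. For everything else, we will judge the exposure gradient in ng/mL.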